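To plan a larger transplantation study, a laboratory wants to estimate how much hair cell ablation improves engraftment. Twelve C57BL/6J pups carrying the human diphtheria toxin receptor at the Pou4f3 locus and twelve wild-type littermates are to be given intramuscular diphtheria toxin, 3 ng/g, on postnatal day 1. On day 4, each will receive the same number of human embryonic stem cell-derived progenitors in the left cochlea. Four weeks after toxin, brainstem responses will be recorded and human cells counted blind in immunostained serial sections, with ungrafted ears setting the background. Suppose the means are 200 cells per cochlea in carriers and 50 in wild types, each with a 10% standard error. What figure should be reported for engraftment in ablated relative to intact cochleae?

Dividing 200 by 50 gives four, but I want to check that both groups offer the graft the same conditions apart from ablation.

Human cells are naturally sensitive to diphtheria toxin, so could leftover toxin kill them? The dose corresponds to roughly 50 pM if spread evenly through the pup, which would matter on the day of injection. Grafting comes 72 hours later, however. Assuming a half-life of a few hours, say six, that allows about a four-thousandfold fall, to around 0.01 pM. Neonatal clearance could be slower, but only a fraction is likely to reach the cochlear fluids, and both groups receive the same dose. To manufacture a fourfold difference, the carriers' few thousand hair cells per ear would have to remove enough toxin to protect the graft while lethal levels persisted in wild types. With so little likely to remain, I find that improbable.

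Next I compare the pace of ablation with the graft's stay. Hair cell death develops over several days, so it should be under way at injection and extensive long before counting, about 25 days later. Incomplete loss at grafting would, if anything, reduce the contrast. Rejection could also lower counts over those weeks, but these littermates share an immune background, and any local inflammation caused by hair cell death is part of the effect being measured.

For the uncertainty, two independent 10% errors combine to about 14% on the ratio, or a standard error near 0.6. I would report about fourfold greater engraftment in ablated cochleae, with an approximate 95% confidence interval of 3.0 to 5.4. That describes human cells present at this endpoint, 200 against 50 per cochlea, and is a reasonable figure for planning the larger study.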